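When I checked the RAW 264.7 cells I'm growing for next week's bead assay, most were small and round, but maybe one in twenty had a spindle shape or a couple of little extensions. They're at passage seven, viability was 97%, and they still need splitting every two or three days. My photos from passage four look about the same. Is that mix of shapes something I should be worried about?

No, that's a normal mix for RAW 264.7 cells. Healthy cultures are mostly small and round, with a minority that spread or put out short extensions. With 97% viability, steady growth and the same appearance as at passage four, yours sound ready for the bead assay.

To keep them that way until next week:

- Split at about 70 to 80% confluence, since overgrowth can change their behaviour.
- Stay with the same serum lot and harvesting method, as both can affect spreading and uptake.
- Plate the day before the assay, at around 100,000 to 150,000 cells per well of a 24-well plate, so they're attached but still easy to distinguish.

You may see a little more spreading after plating, particularly on glass or once the beads go in, and that's expected too. The change worth acting on would be a large share of the culture becoming flat, spiky and vacuolated, especially with slower growth. That suggests activation, and I'd then thaw a fresh vial into fresh medium. Your passage-four photos make a useful reference, so take another set on assay day at a similar density.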